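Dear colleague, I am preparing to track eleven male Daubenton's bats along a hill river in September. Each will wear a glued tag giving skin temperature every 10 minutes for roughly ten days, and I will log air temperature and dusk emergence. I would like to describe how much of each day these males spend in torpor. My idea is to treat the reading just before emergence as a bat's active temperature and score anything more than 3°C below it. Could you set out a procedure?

The most useful thing you can do is see whether that emergence reading is actually warm. In wild female little brown bats at a cool site, some individuals read cold for days or until they fly out. Cutoffs drawn from their own records fall, so cold stretches are classed as normal. That is not established for your males, but the same pattern would make you underestimate their torpor. I would proceed as follows.

1. Keep the 10-minute sampling and exclude days with more than 60 minutes missing.
2. For each male, calculate three candidate anchors for normal temperature: the pre-emergence reading, the mode and the 80th percentile of all his readings.
3. Draw these on his full trace, together with air temperature and emergence times. Look for a warm plateau. It lies above about 32°C in little brown bats, but locate it afresh in your species.
4. Where all three anchors lie on it, use your original rule.
5. Where only some do, take a warm one and report how durations differ among the choices. Do not switch blindly to the percentile. It needs over about a fifth of the readings to be warm, and in persistently cold female little brown bats it gives cutoffs in the 20s Celsius.
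6. Where none does, check attachment, by recapture if possible, and discard faulty readings. Both a torpid bat and a shed tag can follow air temperature, so the graph cannot separate them. Your first thing to try is then an anchor taken from any warm spells. If he has none, mark his durations as unreliable.
7. Set the cutoff 3°C below the accepted anchor, and total all runs of two or more consecutive readings beneath it.
8. Give daily minimum skin temperature as well. It avoids a cutoff, though it carries any tag error.

Finally, repeat your summary without the marked males, and keep the conclusions that survive.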